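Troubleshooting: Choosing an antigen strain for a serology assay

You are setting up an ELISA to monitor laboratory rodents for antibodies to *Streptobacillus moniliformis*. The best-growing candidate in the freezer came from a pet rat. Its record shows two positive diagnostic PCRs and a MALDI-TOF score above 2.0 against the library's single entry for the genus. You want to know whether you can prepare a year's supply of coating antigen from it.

Those records establish only the genus, so you could coat every plate with the wrong species. A close sister lacking its own library entry can pass the score threshold and both PCRs, even where distant relatives score poorly.

Label the stock "*Streptobacillus* sp." Either use the type strain instead, or sequence your candidate's genome and calculate average nucleotide identity against the type strain in both directions. Proceed only above the 95–96% boundary.

Reports of this error are few and mixed. See whether it affects your library by running a sequence-confirmed sister species.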